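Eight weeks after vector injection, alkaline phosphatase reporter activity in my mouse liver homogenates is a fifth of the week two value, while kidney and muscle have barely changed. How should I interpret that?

A fall in liver while muscle holds steady most likely means promoter silencing, particularly if you are using CMV, which often shuts down in hepatocytes within weeks while persisting in muscle. The steady kidney value may just be background, since mouse kidney can retain high endogenous phosphatase activity despite heating and L-homoarginine. Count it as lasting expression only if it exceeds vehicle-treated kidneys and staining or reporter mRNA agrees.

The next candidate for the liver fall is loss of vector. T cells against the reporter or vector can clear transduced hepatocytes, especially with adenovirus. If the mice were injected as pups, liver growth diluting episomal genomes becomes the leading explanation.

To separate these, measure vector copies per diploid genome in liver from both time points, with reporter mRNA if possible. Stable copies with less mRNA indicate silencing. A drop in copies comparable to the drop in activity suggests clearance or dilution, though some early decline is normal. T cell infiltrates or raised ALT favor clearance, but a normal ALT at eight weeks could have missed it. First, reassay both sets of livers together at two dilutions, since a liver extraction difference is cheap to exclude.

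For silencing, switch to a liver promoter such as TBG or ApoE/hAAT, or try CAG if you need all three organs. For immune clearance, use liver-restricted expression or immunodeficient mice. For growth dilution, inject at six to eight weeks of age. Next time, add a week four group and bank serum, and avoid treating the week two liver value as steady state.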